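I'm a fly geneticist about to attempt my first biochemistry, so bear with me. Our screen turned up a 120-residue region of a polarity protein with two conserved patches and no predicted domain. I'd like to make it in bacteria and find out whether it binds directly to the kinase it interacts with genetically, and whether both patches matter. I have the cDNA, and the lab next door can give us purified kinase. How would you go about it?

I'd do a GST pull-down, using your fragment as bait on beads to see whether it captures the purified kinase.

- Make GST fusions of the wild type, each patch replaced with alanines, and the double mutant. Add a C-terminal His tag to help select full-length protein.
- Express in BL21(DE3) with 0.3 mM IPTG for three hours at 30 °C. Purify cold with protease inhibitors, as floppy regions get clipped. Avoid urea and heat, since even without a domain, local structure may help the patches bind together and might not recover.
- Mix 10 µg of bait on glutathione beads with 0.5 µM kinase for an hour, wash quickly three times, and compare by gel or western, with GST alone as your control. Washing can exaggerate differences between mutants.

Check that their kinase isn't GST-tagged, and omit ATP initially, since phosphorylation can release substrates. A negative could mean weak binding, so try a kinase assay next.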